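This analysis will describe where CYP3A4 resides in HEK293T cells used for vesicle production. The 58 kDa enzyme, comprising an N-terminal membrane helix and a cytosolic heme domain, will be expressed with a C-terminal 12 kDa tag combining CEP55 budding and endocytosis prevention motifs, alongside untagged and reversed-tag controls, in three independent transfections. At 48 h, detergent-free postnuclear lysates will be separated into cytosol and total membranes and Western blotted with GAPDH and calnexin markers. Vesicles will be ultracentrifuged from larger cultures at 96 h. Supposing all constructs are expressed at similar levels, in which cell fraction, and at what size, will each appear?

All three constructs should appear mainly in the total membrane fraction with calnexin, with little or none in the GAPDH-rich cytosol. Untagged CYP3A4 will run at about 58 kDa, and both the tagged and reversed-tag forms at about 70 kDa, since reversing a sequence preserves its mass.

The N-terminal helix inserts into the endoplasmic reticulum as the protein is made, before the C-terminal tag has been translated, so all three share the same anchor. The tag might redirect some enzyme towards the plasma membrane or budding sites, but this would change the fraction only if it freed the enzyme from the bilayer. Those membranes pellet together with the endoplasmic reticulum, so relocated enzyme will still score as membrane-bound. Likewise, any export in vesicles would reduce the cellular signal without making it cytosolic.

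With the two markers cleanly separated, this pattern across the three transfections will be read as full-length, membrane-associated enzyme whose anchoring is preserved by the tag. Export will be assessed from the 96 h vesicle pellets.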